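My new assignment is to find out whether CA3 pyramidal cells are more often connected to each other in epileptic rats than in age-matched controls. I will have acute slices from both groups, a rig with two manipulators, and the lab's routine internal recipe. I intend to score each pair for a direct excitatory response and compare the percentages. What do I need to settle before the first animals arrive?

I'll leave both ATP and GTP out of the internal for both groups, and watch for rundown. In rat CA3 slices, including them hides most pyramidal-to-pyramidal connections, cutting detection from roughly 4% to below 1%. The routine recipe would have me comparing against a badly undercounted baseline. I can't assume epileptic tissue behaves identically, so if its rate is surprisingly low, I'll alternate the two solutions between slices from the same rats and score blind. I'll collect hundreds of pairs per condition and compare the nucleotide-free percentages, each stated as a minimum.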